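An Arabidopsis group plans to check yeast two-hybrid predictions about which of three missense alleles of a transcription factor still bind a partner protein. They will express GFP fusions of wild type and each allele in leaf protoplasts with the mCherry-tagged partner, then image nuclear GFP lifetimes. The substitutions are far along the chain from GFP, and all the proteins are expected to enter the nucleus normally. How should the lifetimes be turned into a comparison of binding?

A donor's lifetime reflects every route out of its excited state, and transfer to an acceptor is only one of them. If the other routes have a combined rate k, the lifetime without acceptor is τD = 1/k. Adding transfer at rate kT gives τDA = 1/(k + kT). The fraction of excitations transferred is therefore

E = kT/(k + kT) = 1 − τDA/τD.

This requires the same k in both samples. Yet a construct with a point mutation distant in sequence from its tag can differ from wild type in τD by as much as the whole FRET effect, while localizing and functioning normally. These alleles may or may not behave that way, and nuclear entry cannot settle it.

Substituting a wild-type reference τW gives

E(apparent) = 1 − (1 − E)τD/τW.

If τD were 2.7 ns and τW were 2.43 ns, a true efficiency of 10% would come out as zero, seeming to confirm a negative yeast result. If τW exceeded τD, a nonbinding allele would appear to bind. The error vanishes when the reference equals the allele's own baseline, which leads to the procedure.

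1. In every session, transfect each GFP construct alone and, in parallel, with the mCherry partner.
2. Measure about ten donor-only nuclei per construct, with the settings used for the cotransfected nuclei. Allow a common reference only where baseline differences are far below the lifetime change of interest.
3. Fit the decays and take amplitude-weighted lifetimes, τ = Σaᵢτᵢ/Σaᵢ, where aᵢ is the amplitude of component i. Calculate E with the allele's own τD. For whole-decay analysis, use its own donor-only decay.
4. Where a baseline departs from wild type, record the emission spectrum. Correct intensity-based FRET for any shift, and reassess the Förster radius before deriving distances.

The group should thus prepare eight samples per session, two for each construct, and test the yeast predictions against the four resulting efficiencies.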